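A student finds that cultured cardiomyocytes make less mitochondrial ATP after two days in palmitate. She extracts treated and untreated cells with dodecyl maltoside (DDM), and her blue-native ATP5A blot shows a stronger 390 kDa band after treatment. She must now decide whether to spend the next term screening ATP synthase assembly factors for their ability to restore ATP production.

**1. The usual approach counts the smaller band as unassembled enzyme, overlooking breakage by the gel's dye. Why does that matter here?**

Coomassie G-250 can release F1 from Fo, perhaps unequally across treatments. She could therefore screen for a defect that the cells never had. Evidence for this breakage is qualitative, no correction factor exists, and trying another detergent leaves the dye present.

**2. What should she measure first?**

She should measure assembly by high-resolution clear-native PAGE, using Coomassie-free extracts with matched DDM-to-protein ratios. She separates 5–10 µg on a cold 3–12% gel, replacing the cathode dye with 0.05% sodium deoxycholate plus 0.02% DDM and keeping the front on the gel. After blotting, the assembled fraction equals ATP5A signal near 610 kDa divided by total lane signal.

**3. What would justify the screen?**

Palmitate should reproducibly lower that fraction, while untreated cells show hardly any F1 and an ATP8 antibody confirms the holoenzyme. If one extract run both ways shows extra F1 only with Coomassie, the band probably arose during analysis.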